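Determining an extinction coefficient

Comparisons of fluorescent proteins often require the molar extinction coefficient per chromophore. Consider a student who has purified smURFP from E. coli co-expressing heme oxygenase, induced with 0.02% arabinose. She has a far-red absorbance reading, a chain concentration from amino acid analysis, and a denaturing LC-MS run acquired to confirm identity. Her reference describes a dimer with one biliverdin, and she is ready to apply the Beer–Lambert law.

The concentration in this calculation must be that of bound chromophore. Halving the chain concentration treats loading as a constant of the protein, although it varies greatly with expression level. At this induction, expect only about one chain in five to be loaded, probably because biliverdin synthesis lags behind translation. Assuming one in two would make the coefficient two to three times too small.

The identity run supplies the correction. Sum across the elution of the apo chain and the holo chain, about 583 Da heavier, and deconvolute. Then calculate

f = holo/(apo + holo) and ε = A/(f × c × l),

where A is absorbance, c is molar chain concentration and l is path length in centimeters. This requires covalent attachment and assumes similar ionization. Always use the measured f, because the expected value is only loosely established.

As a check, prepare protein at 0.002% arabinose. Most chains should now carry pigment, with many dimers holding two, so halving would err in the opposite direction. Absorbance per chain should climb while the corrected ε stays about the same.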